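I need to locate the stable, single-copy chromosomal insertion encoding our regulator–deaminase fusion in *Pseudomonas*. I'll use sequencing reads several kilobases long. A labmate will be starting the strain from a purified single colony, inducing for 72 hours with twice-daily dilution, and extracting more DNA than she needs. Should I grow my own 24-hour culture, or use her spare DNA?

Scattered C-to-T changes won't prevent alignment, given the length of your reads. What catches my eye is three days of growth under a possible burden, which can change who dominates a culture. Gene-edited mammalian cells can become rarer after harsh transfection, probably because less damaged neighbours divide sooner. With fusions like yours, promoter editing can peak around 24 hours and then recede, probably because edited bacteria lose a similar race.

That may well happen in her flask, but it misleads only when winners and losers differ in what you're measuring. All these cells inherit the same insertion from their founding colony, so any surviving lineage gives the same address.

Use her spare DNA. Find reads spanning each end of the cassette, and align their flanks to the reference genome.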